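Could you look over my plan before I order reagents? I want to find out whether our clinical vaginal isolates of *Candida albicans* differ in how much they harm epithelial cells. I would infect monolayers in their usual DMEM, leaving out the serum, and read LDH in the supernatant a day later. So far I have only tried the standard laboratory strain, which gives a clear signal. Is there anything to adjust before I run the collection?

Yes, switch to RPMI-1640 without serum or phenol red, both in the wells and for suspending the yeasts. Most vaginal isolates make few hyphae in serum-free DMEM, so they may produce no repeatable damage. Your laboratory strain is exceptionally filamentous, and its success cannot vouch for them.

Add one yeast per 100 epithelial cells and read LDH at 24 hours. Try a handful of isolates first, looking for hyphae and signals consistently above uninfected wells. If only the laboratory strain responds, question the conditions before calling anything harmless.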